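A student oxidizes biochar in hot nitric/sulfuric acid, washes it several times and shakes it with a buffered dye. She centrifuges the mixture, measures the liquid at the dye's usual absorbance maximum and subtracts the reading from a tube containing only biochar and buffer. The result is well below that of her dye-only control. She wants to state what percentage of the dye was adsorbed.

**Does the lower reading establish that dye left the solution?**

No. Harshly oxidized biochar can keep releasing soluble fragments after washing. These apparently associate with dye and displace its band about 35 nm toward longer wavelengths, lowering the reading even without removal. Her blank contains no dye, so it cannot reproduce that effect.

**What must she do before quoting a percentage?**

She should scan the blank, test liquid and control in full. After blank subtraction, the test band must match the control in position and shape, within replicate scatter. Known dye additions to solid-free blank liquid should also respond like buffer standards. The mechanism is inferred and not every dye is affected, so each material, dye and pH needs checking.

**What can she then report?**

If the checks pass, adsorption is 100 × (C0 − Cf)/C0, with C0 the control concentration and Cf the residual concentration. If the band has shifted, she reports the shift and any leaching, and says the assay cannot quantify uptake. Reading the new peak is unreliable because bound dye may absorb differently.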